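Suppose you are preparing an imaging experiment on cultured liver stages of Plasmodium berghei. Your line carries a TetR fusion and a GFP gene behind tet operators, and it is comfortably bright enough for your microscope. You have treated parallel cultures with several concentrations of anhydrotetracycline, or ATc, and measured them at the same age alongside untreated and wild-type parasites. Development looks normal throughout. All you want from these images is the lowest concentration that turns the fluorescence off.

These readings arise because the fusion sits on the operators and promotes transcription until ATc binds it and makes it let go. As you raise the dose, less of it stays on the DNA, and less GFP is made.

Now, the drug takes away TetR and its attached domain together. In this parasite, TetR can drive a reporter even without a domain. So if you wanted to say how active the domain was, these images would not tell you. You would need its excess over a matched, single-copy line expressing only TetR.

But look at what you asked. You are choosing a dose, and you want all of the signal gone, whichever part of the protein produces it. Treated versus untreated measures exactly that.

Go ahead and calculate the fraction repressed at each concentration as 1 − (treated − wild type) / (untreated − wild type). Plot it against dose, repeat with independent cultures, and take the lowest concentration that reliably brings fluorescence to background. If you move to another life stage, check repression again there.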